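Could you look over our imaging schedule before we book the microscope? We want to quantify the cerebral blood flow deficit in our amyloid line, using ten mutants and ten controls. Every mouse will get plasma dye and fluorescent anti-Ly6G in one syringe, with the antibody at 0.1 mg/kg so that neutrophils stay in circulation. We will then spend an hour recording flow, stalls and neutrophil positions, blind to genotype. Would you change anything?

Use two syringes. Inject the dye, record flow and stalls, and calculate your deficit from that baseline. Only then add anti-Ly6G to identify cells.

Neutrophils that remain in circulation can still be altered. Your dose can boost flow in amyloid animals, probably by weakening adhesion, while controls have hardly any stalls to clear. Treating everyone alike could therefore hide part of the deficit.

Support for this is narrow and other labs' results vary, so repeat the measurements through your hour, include vehicle-injected mice, and test whether the antibody response differs by genotype.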